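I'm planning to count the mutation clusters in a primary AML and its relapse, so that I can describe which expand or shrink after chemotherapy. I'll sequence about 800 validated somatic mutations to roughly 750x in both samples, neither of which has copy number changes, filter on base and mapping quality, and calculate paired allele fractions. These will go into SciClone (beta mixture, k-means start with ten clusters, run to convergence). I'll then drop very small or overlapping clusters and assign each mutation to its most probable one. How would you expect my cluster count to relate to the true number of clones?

At 750x, sampling gives an allele fraction a standard deviation of roughly 1.8 percentage points near 50% and 1.1 near 10%. Without copy number changes, the major mutation groups should form compact clouds. You could worry that the beta model and ten starting clusters dictate the answer, but the variational fit empties unnecessary components, and groups separated by ten points in either sample should survive any reasonable settings. Those choices mainly affect borderline splits and a few assignments. Ten becomes restrictive only if nearly all components remain occupied, which is unlikely here.

The handling steps could also move points. Shearing can introduce oxidative errors, capture can favour reference alleles, PCR duplicates overstate effective depth, and quality filters can preferentially remove variant reads. For validated substitutions, these effects should mostly broaden clouds slightly, whereas an extra cluster needs many mutations to shift together. Cell enrichment and normal cell admixture do shift them together, but approximately rescale a whole sample, so they matter for judging expansion more than for counting. In a male patient, leave out X and Y mutations, whose fractions are doubled.

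The main limit is what allele fractions can distinguish. Two clones with similar frequencies at both times will merge, and a clone with few private mutations or a frequency of only a percent or two may be missed. Your variant list also excludes anything too rare to have been discovered, and dropping small or overlapping clusters pushes the count down further.

I would expect a handful of stable clusters, best read as a lower bound on the true number of clones. Your plan is suitable for describing which major lineages expand or shrink once you adjust for leukaemic content. Each cluster marks mutations shared by a clone and its descendants, so the founding cluster should remain near half the tumour fraction in both samples.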